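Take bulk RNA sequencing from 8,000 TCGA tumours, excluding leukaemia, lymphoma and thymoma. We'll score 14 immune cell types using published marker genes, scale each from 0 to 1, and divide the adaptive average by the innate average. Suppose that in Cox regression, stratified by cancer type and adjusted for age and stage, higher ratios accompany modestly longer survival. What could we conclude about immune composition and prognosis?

We could conclude that tumours whose expression profiles lean towards adaptive rather than innate immune cells tend to come from patients who live modestly longer, compared with others of the same cancer type, age and stage. This is a reasonable sign that immune composition carries prognostic information.

Because bulk RNA mixes all the cells in a sample, we might wonder whether the markers are really coming from cancer cells. For that to explain the result, malignant cells would have to supply a substantial share of the signal across the marker sets, in a way that also tracks survival within cancer types. The cancers where this is most plausible are already excluded. Leukaemias and lymphomas are themselves made of immune cells, and thymomas often contain abundant developing T cells as part of the tumour tissue.

In the remaining cancers, lineage markers such as CD3 and CD79A come overwhelmingly from leukocytes. Some individual markers are less specific, but averaging over genes and cell types dilutes their influence. Where a tumour type characteristically expresses one, stratification also helps, since we compare patients only within that type. Expression by cancer cells is therefore unlikely to have produced the association, and we can reasonably read the scores as reflecting immune cells in the sample.

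The ratio is a relative index. Since each score is scaled from 0 to 1, a value of two does not mean twice as many adaptive cells as innate cells, and a higher value can reflect more of the former or fewer of the latter. Our hazard ratio summarises the association across cancers, whose individual associations may differ, and it does not tell us that shifting the balance would extend life.

The finding fits the familiar roles of cytotoxic T cells in restraining tumours and of some myeloid cells in supporting them. We would report a higher adaptive-to-innate ratio as a modest favourable prognostic marker, beyond age and stage.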